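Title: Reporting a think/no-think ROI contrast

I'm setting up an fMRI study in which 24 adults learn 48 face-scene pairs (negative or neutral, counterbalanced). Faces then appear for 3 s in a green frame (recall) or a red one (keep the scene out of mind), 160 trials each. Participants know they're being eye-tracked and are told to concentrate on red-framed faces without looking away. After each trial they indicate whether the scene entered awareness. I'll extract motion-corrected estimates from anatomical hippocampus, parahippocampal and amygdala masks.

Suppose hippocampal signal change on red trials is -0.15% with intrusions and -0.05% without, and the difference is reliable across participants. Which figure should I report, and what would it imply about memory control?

Let's follow the hippocampus through a red trial. The face arrives, and within roughly half a second it begins to reactivate the scene. Sometimes that goes nowhere, and sometimes the scene reaches awareness and the participant spends the remaining seconds pushing it out. BOLD blurs these events together. Retrieval alone should raise the signal on intrusion trials, so a lower signal suggests that something outweighs it.

Could the hippocampus simply be losing its input because the participant withdraws from the face? To explain our result, withdrawal would have to be greater on intrusion trials and strong enough both to cancel the retrieval response and to push the signal a further 0.10 points down. But the face has already been processed well enough to evoke the scene, and participants are told to attend to it while knowingly eye-tracked. We can compare gaze between the two trial types directly. Covert shifts remain possible, but are unlikely to be the main explanation.

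We should also ask what the hippocampus does between trials. It stays busy with spontaneous thought, so our zero is not neural silence, and a negative value alone does not demonstrate suppression. That baseline could shift both numbers appreciably, but it cancels when we subtract them. Both trial types also share the red frame, the instruction and the subsequent rating.

So we report the paired difference, intrusion minus non-intrusion, of -0.10 percentage points with its confidence interval, and show -0.15% and -0.05% alongside it. We avoid saying "three times the suppression", because that ratio depends on the baseline. The result supports reactive memory control, in which hippocampal activity is down-regulated more strongly when an unwanted memory enters awareness and has to be purged. It does not by itself establish synaptic inhibition or later forgetting.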